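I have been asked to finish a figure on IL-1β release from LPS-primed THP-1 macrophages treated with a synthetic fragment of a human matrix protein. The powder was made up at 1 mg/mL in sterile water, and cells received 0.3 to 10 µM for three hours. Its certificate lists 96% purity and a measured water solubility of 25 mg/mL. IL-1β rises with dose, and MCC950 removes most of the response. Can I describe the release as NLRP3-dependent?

The natural move is to take the inhibitor result at face value. That goes wrong with hydrophobic peptides such as candidalysin, which can remain as microparticles in water, look weak and trigger NLRP3 when engulfed. Those need neat DMSO first. Reports of this vary between labs, so each peptide deserves its own check, and mine has had one: its measured solubility is 25 times my stock concentration. It is dissolved, so I will keep the water stock, plot the curve and report NLRP3-dependent release, as judged by MCC950.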